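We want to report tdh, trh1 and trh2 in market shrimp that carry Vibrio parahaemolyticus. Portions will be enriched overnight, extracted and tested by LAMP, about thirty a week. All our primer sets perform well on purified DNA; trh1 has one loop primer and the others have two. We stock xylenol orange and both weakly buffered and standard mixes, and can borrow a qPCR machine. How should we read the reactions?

Low cell numbers in raw seafood are the common concern, but your overnight enrichment addresses that.

Consider instead what each readout requires. The convenient one, colour, needs a consequence of the reaction to build up, and tests of that sort overlook activity whose consequence never arrives. Young brain organoids can seem to lack a hormone-making enzyme when only their medium is sampled, possibly because the hormone is held or degraded inside.

Your required consequence is acid, enough to move the pH from about 8.5 to under 6.7. Sluggish reactions could thus be reported as absent genes. I would watch trh1, although a missing loop primer is an unproven cause.

Use the dye, but qualify it target by target, because a set that does well on purified DNA can amplify in shrimp extract and never turn yellow. Spike replicate target-free portions at tenfold levels from 1 to 10,000 CFU, process them normally, and compare colour, a gel of those tubes, and qPCR. Open tubes away from your setup bench. For any target that lags by colour or is still untested, send negatives from species-positive samples to qPCR.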